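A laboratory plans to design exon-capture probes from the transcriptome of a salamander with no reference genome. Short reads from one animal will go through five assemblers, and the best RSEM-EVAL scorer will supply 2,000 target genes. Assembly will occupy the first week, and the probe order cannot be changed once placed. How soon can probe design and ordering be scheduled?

Variation among pooled individuals often complicates assembly, but these reads come from a single animal.

The schedule does, however, hang an irreversible step on one measure of merit. A selection can be perfectly repeatable under one measure and still change under an equally defensible one, because repetition never tests the definition. Neuroscientists meet this when matching artificial network layers to brain regions: the best layer holds across listeners but changes with the comparison statistic.

Here the assemblies are the layers and RSEM-EVAL is the statistic. Its particular tendency is to reward completeness, with a size penalty too weak to exclude duplicated or misassembled output reliably. Ordering straight after scoring could spend probes on redundant targets and false transcripts.

Design should therefore wait for an evaluation stage, with all five assemblies retained. TransRate can order them almost the other way, so that either score alone largely preselects the source of the probes. Evidence from different laboratories is mixed, and the disagreement must be checked locally. Apply a 200-base minimum and compute both scores from identical reads. Measure recovery by complete BUSCOs and proteins nearly spanned by one contig, and redundancy by duplicated BUSCOs and uncovered bases. Because false transcripts are costly here, give TransRate more weight, provided that its favourite is not badly fragmented. Even that assembly may contain false joins, so place the order only after inspecting targets that match unrelated proteins.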